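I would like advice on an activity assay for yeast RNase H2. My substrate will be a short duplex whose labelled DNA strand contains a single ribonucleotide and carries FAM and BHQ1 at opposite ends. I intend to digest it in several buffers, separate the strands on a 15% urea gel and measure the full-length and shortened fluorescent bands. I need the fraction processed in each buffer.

Find out how bright the two species are in your gel before calculating fractions. A 12-nucleotide FAM–BHQ1 RNA is over half as bright as its product on 20% denaturing TBE gels. That is not established for your substrate or recipe, but if yours behaves similarly, assuming strong quenching will substantially understate processing. Using raw intensities will overstate it.

1. Assign bands by mobility against inactive-enzyme and enzyme-free controls.
2. Collect a digestion time course in reaction buffer, from zero to plateau.
3. Load equal amounts, scan unstained in the linear range and remove background.
4. Calculate f as final product signal divided by starting full-length signal. For an incomplete digest, divide by the loss of full-length signal.
5. Calculate P/(P + f × S) from each lane's product signal P and full-length signal S, checking that the denominator remains roughly steady.

The reason for the RNA probe's brightness is unresolved, but this calibration works however strongly your substrate turns out to be quenched. Compare the buffers using your own measured f.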